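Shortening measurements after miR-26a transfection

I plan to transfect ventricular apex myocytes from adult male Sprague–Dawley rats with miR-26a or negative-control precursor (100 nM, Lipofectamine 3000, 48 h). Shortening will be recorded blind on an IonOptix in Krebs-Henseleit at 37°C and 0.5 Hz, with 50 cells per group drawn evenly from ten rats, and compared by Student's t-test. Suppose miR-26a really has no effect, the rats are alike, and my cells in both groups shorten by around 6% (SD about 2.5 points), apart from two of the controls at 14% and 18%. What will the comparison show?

With no true effect and rats that are alike, the two groups differ only by sampling noise and the two high controls. Could those cells lift the control mean enough to make miR-26a appear to reduce shortening?

They sit 8 and 12 points above the usual 6%. Spread over 50 cells, those extra 20 points raise the control mean by 0.4, to about 6.4%. They also widen the scatter, taking the control SD from about 2.5 to roughly 3.2, while the miR-26a group stays near 6.0% with an SD of 2.5.

The standard error of the difference is then the square root of (3.2²/50 + 2.5²/50), or about 0.57 points. A difference of 0.4 gives t of about 0.7 on 98 degrees of freedom, far below the 1.98 needed for two-sided significance at 0.05. The means would have to differ by about 1.1 points, and these two cells supply only around a third of that. Their influence is limited because they enlarge the denominator of t as well as its numerator.

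The other cells will not average exactly 6%, so your actual difference will vary by around half a point either way. Allowing for that, the chance of a false positive is roughly 7%, close to the usual 5%. You can keep both cells in the analysis, provided they meet the same recording criteria as the rest.

The comparison will very probably show no significant difference, with controls at about 6.4 ± 3.2% and miR-26a cells at about 6.0 ± 2.5% (mean ± SD), which corresponds to p of roughly 0.5.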